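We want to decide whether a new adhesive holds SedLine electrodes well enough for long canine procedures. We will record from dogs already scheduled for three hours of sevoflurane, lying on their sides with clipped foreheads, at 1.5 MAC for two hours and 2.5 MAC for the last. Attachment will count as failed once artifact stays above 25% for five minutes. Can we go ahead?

You are using an error indicator to test hardware during a period when the source of the signal will itself be fading. An instrument may give the same warning for a quiet source as for a bad connection, so the warning alone can't tell you which you have.

Here the source is the cortex, which is likely to be heavily suppressed in the final hour. A perfectly good adhesive could therefore appear to give out after two hours, just when you would find that believable.

Redefine failure first. In dogs, SedLine sometimes reports suppressed EEG as artifact with no movement, and limited evidence suggests that deep sevoflurane can take it well past your threshold. Log impedance and visible lifting as your endpoints, and export the raw trace, suppression ratio and muscle activity. Poor impedance points to the electrode, and high muscle activity to movement. A nearly flat trace with neither points to suppression, and should prompt a check of dose and blood pressure. Watch that trace even when artifact is low, because heavy suppression can also go unflagged. Finally, return to 1.5 MAC without touching the electrodes. If suppression was responsible, artifact should fall as continuous EEG comes back.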